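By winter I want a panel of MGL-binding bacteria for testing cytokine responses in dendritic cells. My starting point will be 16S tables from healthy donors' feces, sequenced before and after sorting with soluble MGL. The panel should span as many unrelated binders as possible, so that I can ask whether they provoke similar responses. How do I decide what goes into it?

My tables will come from sequencing either side of a sort, and some variants may recur only on the positive side. Strains matching such variants can bind specifically, even with unlikely habitats, so filtering them out could shrink my panel.

I'll keep them outside the enrichment ranking and stain each matching species in pure culture, with calcium present. That tells me about the strain as grown, not whether it was sorted or inhabits a donor. I'll admit strains whose MGL signal is blocked by 100 mM GalNAc and separately by 10 mM EGTA, then check recognition by cell-bound MGL.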